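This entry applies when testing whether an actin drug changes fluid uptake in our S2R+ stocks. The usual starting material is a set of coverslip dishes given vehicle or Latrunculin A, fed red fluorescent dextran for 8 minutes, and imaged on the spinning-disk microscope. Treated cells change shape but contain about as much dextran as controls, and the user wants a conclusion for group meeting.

1. Withhold the conclusion. These cells expel roughly 40% of their dextran in five minutes, and latrunculin slows that exit, masking reduced entry.
2. Repeat with a 1-minute pulse at 1–2 mg/mL, because little escapes that quickly. Expect entry to fall by half or more.
3. Load untreated cells for 2 hours, wash, and chase in drug or vehicle, sampling densely for five minutes. This isolates exit.
4. Confirm that early control uptake is roughly linear, because these timings are thinly supported. Shorten the pulse if it is not.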